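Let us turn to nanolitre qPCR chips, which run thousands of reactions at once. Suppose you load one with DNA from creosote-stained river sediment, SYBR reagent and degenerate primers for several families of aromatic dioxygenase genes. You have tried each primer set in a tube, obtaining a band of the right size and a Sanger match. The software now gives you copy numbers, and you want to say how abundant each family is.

A quick report would call those numbers minimum estimates, when they may be too high. However small the reaction, broad primers can copy unrelated genes, and the dye counts them. Similar lengths share a band, and individually rare sequences vanish in a Sanger trace.

So run clean sediment from the same river. For each assay, deep-sequence products from high, low and clean samples, and identify them against a general database. As a sensitivity check, multiply each count by its share of target reads. If that share is small, or the enrichment disappears, redesign the primers. Until then, say "apparent copies, possibly inflated".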